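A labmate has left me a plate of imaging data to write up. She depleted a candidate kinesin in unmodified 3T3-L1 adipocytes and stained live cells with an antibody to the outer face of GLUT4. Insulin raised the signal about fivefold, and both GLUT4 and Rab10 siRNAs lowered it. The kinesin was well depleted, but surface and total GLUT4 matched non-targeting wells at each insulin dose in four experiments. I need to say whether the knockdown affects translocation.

The natural move is to divide the knockdown signal by the non-targeting signal at each dose and report that ratio with a confidence interval. I would hesitate if the readout were an added, tagged GLUT4, since such reporters can miss knockdown effects and their negatives need retesting in parental cells. These adipocytes are unmodified, though, so the antibody already measures endogenous GLUT4, and the controls worked. I'll calculate the ratios across the four experiments and report no detectable effect on translocation at the depletion achieved.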